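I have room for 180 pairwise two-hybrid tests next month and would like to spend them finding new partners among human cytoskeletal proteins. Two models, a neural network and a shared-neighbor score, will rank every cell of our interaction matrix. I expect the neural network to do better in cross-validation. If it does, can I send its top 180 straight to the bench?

A quick verdict could mistake success with homodimers for success with partners. A top-scoring model can list almost only self-pairs, and because many confirm, the bench will not correct the mistake. Count them in both lists first. If they are common, delete self-pairs and training pairs from the candidates and self-interactions from the held-out positives, then recompute precision on fresh top lists. Assess the self-pairs separately. Credit the neural network with better partner finding only if it still leads, and take your 180 tests from the better ranking of different-protein pairs.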